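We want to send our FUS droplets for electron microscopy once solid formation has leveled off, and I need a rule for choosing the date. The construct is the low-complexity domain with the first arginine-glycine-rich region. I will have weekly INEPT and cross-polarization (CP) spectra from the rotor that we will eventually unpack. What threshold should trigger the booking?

People usually wait for INEPT to fade, but that day may never come. With this construct, INEPT gets stronger and narrower over weeks, and can keep growing after CP has plateaued. Other groups' outcomes are mixed, so verify the trend in your rotor from packing onward, using fixed settings, referenced integrals and regular weighing. Fit the two signals independently. Freeze an aliquot now, and if INEPT grows, compare it with the unpacked material on a peptide-resolving gel to check for breakdown before imaging. Book the microscope when CP holds steady across several sessions, within its roughly 10% uncertainty.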